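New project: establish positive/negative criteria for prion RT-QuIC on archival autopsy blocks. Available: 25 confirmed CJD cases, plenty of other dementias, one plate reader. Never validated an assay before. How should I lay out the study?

I would use two stages, developing the criteria on one set of cases and then testing them, locked and blinded, on another. Allocate 10 CJD cases and about 30 other dementias to development, and reserve 15 CJD cases and at least 60 controls for validation. Split by patient, balancing CJD subtype, block age, fixation and formic acid treatment, which can sharply reduce seeding.

During development, standardise brain region, tissue amount and extraction, using one substrate lot. Trim each block face with a new blade and sample with another, because microtome carryover can survive retesting. Titrate cases and controls in quadruplicate from 10⁻² to 10⁻⁸ tissue. Dewaxed brain amplifies at 10⁻² and 10⁻³, but negatives may react there too, though laboratories differ. Recut and retest reactive controls, then fix the one dilution that best separates the groups, trying 10⁻⁴ first (1:1,000 of a 10% homogenate), and a time limit that precedes spontaneous conversion.

Average each sample's well maxima, and set the threshold at the negatives' mean plus five standard deviations. Call a sample positive if its average exceeds this and at least two of four wells rise. If only one rises, run four more, judge all eight together and test a clean recut. Check reactivity confined to 10⁻² or 10⁻³ by immunohistochemistry.

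Write those rules down, then have a colleague code and randomise the validation samples. Put a weak positive, negative brain and unseeded wells on every plate, and reject runs where they fail. Process blank paraffin between cases to reveal carryover, following prion precautions throughout because fixed tissue remains infectious.

Re-extract about ten cases on different days, ideally with another operator and substrate lot. Report sensitivity and specificity with exact 95% confidence intervals, plus inconclusives. Even perfect results give lower limits of about 78% for 15 cases and 94% for 60 controls, so seek outside cases before diagnostic use.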